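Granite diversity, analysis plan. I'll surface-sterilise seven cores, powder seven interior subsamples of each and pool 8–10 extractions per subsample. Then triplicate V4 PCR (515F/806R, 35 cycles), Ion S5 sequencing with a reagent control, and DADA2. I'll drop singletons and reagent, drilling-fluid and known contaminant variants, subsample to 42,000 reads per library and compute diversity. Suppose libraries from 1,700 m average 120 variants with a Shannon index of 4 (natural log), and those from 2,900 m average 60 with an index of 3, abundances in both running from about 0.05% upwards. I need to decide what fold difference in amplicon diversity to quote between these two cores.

First, is 42,000 reads deep enough for these counts to reflect the libraries rather than sampling effort? A variant at 0.05% should receive about 21 reads, so the chance of missing it is negligible. Even one at 0.01% would average about four. Depth would matter if variants were piling up at the detection limit, but the rarest in both cores sit well above it, and both are subsampled equally. Depth is adequate for this comparison.

Next is the choice of scale. Richness is a count, so its ratio can be taken directly: 120 divided by 60 is 2. The Shannon index is logarithmic, so dividing 4 by 3 to get 1.33 does not give a fold difference in diversity. I need to exponentiate each index to get the effective number of variants, meaning the number of equally abundant variants that would give the same index.

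For 1,700 m, exp(4) is about 55, and for 2,900 m, exp(3) is about 20. The ratio is exp(1), or about 2.7. This exceeds the richness ratio because the shallower core is also more even, with an effective number that is about 45% of its richness, against 33% in the deeper core.

I'll quote amplicon diversity as about 2.7-fold higher at 1,700 m than at 2,900 m, measured as the effective number of variants (55 versus 20), alongside a twofold difference in richness.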